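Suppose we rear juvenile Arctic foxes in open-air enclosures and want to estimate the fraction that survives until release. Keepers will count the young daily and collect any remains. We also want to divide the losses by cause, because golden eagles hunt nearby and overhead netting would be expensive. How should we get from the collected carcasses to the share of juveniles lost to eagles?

Most people would count punctured skulls and divide by the starting number of juveniles. That equals the eagle loss only if every kill leaves a recoverable, punctured skull.

Consider how a carcass reaches us. First comes the kill, which in some captive Arctic foxes leaves the back of the neck and shoulders punctured and the skull unmarked. The skull count omits these animals, so we must also skin those areas and look for holes and surrounding trauma.

Next comes feeding, which can remove most of a fox in roughly four hours and leave no talon marks. We therefore collect promptly and never treat missing wounds as excluding an eagle.

Some victims, juveniles included, have feathers in the mouth even after heavy feeding, so we open the jaws and save any. Since scavenging birds might also leave them, feathers alone leave a death unresolved.

With N starting juveniles, K eagle kills supported by wounds, tracks or images, and U unresolved losses, the eagle share lies between K/N and (K + U)/N. We will take that range to the netting decision.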